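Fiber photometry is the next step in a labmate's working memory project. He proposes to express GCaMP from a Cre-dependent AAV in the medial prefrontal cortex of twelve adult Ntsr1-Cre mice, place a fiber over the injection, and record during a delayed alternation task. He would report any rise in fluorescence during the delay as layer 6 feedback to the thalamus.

A fiber sums light from labeled cells without revealing their layer, so a convincing transient could come from the wrong pathway. Prefrontal results with Ntsr1-Cre vary by laboratory. One outcome is predominantly layer 6 with thalamic axons, in mice listed as GN209. The other, in GN220, is layer 5a with dense accumbens axons and no layer 6. Whether that reflects the gene itself or a quirk of the transgene, he would be recording an input to the accumbens.

Before implanting, he should establish his founder and test two or three animals in any case. They need a Cre-dependent reporter across deep prefrontal cortex, plus a motor cortex injection as a positive control. He should stain for the reporter, calbindin, Ctip2 and FoxP2, tally cells in and above the FoxP2 band, and examine both accumbens and mediodorsal thalamus. Below about 100 labeled cells, an empty target calls for another injection.

I would approve the twelve implants once labeling proves mainly layer 6 and thalamic. If it is mainly layer 5 and accumbens, he should move to FoxP2-Cre and repeat the histology.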